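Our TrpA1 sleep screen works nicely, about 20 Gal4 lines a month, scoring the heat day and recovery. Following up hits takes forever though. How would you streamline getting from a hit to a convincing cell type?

I'd triage hard, then go straight to existing split-Gal4 lines, since building reagents for weak hits is usually where the months go. Run the follow-up as a monthly batch alongside the screen.

- Retest once with about 32 flies per genotype and both parental controls. Check waking activity and watch a video of heated flies, because paralysis, seizures and grooming can all score as sleep. Sleeping flies should wake to a tap. Advance only the best two or three hits.

- Set up the anatomy cross on the same day as the retest, using UAS-mCD8::GFP with nc82 staining, and image both brain and nerve cord. For Janelia and VT lines, look at FlyLight images first.

- Locate the effect coarsely with tsh-Gal80, which removes much of the nerve cord expression, or use Otd-FLP with a FLP-dependent effector to restrict it to the brain. Keep these ready as stocks combined with TrpA1. Run each hit with and without Gal80 in the retest, confirming by GFP that cord signal goes and brain cells stay labelled. Test its effect on the heat day and recovery separately, since the two can depend on different cells in some lines. If induced sleep stays comparable but a later drop vanishes, that drop probably needs cord neurons, so don't call it homeostatic rebound. If both survive, homeostasis is possible but unproven.

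- Shortlist cell types by comparing expression across hits and matching single-cell MCFO images to the connectome with NeuronBridge. Order two or three splits per candidate and put them through your usual assay.

- Build your own splits only where none exist, starting with hemidrivers made from the hit's enhancer. Image the combinations first and test only the clean ones.

If a pattern is too broad to suggest candidates, intersect it with cholinergic, GABAergic and glutamatergic hemidrivers. Stochastic activation, with each fly dissected after recording, is the fallback, but it takes many flies.

I'd be convinced by two independent sparse drivers that share only that cell type and reproduce the phenotype, ideally with loss of the effect when those cells are subtracted from the original Gal4. Use an empty split-Gal4 control. Then silence with Kir2.1 to ask whether the cells are normally needed, bearing in mind that redundancy can hide a role.

The biggest saving may be upstream: give half your monthly slots to sparse splits, so hits arrive with a cell type attached.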